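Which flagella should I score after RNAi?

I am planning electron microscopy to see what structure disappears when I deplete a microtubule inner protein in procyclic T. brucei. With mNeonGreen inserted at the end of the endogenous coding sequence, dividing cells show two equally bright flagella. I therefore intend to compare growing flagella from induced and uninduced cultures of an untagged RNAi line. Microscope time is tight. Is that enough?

First make sure that growing flagella normally contain your protein. If it arrives late, the structure could be missing from both samples, and you would wrongly conclude that depletion does nothing.

Your images establish timing only for the fusion. C-terminal tagging can abolish a preference for the old flagellum while leaving axonemal targeting intact, perhaps through loss of the regulatory 3′ UTR or altered binding to partners. The evidence is limited, and nobody knows how often this happens.

Make a separate N-terminal mNeonGreen line that keeps the native 3′ UTR. In dividing cells of both lines, measure background-subtracted intensity per micrometre, divide the posterior (new) flagellum's value by the old one's, and plot the result against new flagellum length.

If both lines stay near one, your design is reasonable. If only the N-terminal line falls well below one, suspect late arrival. Either tag could be responsible for the disagreement, so check wild-type cells with an antibody. For a late protein, compare mature flagella, allowing enough divisions for those built after depletion to mature.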